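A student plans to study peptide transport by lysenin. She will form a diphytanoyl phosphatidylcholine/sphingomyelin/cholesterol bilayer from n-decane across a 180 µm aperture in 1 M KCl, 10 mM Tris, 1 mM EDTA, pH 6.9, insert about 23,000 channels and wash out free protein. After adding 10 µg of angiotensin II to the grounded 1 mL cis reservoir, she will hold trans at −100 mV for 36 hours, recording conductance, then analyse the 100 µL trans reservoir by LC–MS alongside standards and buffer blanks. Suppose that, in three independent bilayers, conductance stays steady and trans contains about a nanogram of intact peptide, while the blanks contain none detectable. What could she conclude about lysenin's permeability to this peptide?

Consider what an angiotensin II molecule meets in cis. It is at about 10 µM and has little net charge at pH 6.9, but it carries several ionised groups and a polar backbone. It repeatedly encounters either a hydrocarbon barrier or a water-filled pore a couple of nanometres wide. Lysenin's voltage closure occurs at positive potentials, so the pores should stay open at −100 mV, as the steady conductance indicates. Diffusion and any electro-osmotic flow can carry the peptide through, and its intact recovery shows that it survives the wait.

Could it instead cross the lipid or slip through defects over 36 hours? Moving a nanogram across roughly 2.5 × 10⁻⁴ cm² in that time requires a permeability of about 3 × 10⁻⁶ cm/s. That is orders of magnitude too high for such a polar, 1 kDa peptide crossing a cholesterol-rich bilayer. Defects large enough to admit it would also conduct ions. A sealed bilayer conducts well under a nanosiemens, against roughly tens of microsiemens for these channels, so a competing leak would have to be enormous and yet stable in three membranes. The channels need pass only about 200 molecules each per second, comfortably below the rough diffusion limit of 10,000.

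The peptide could also arrive during collection, since just 0.1 µL of cis solution contains a nanogram and buffer blanks would not reveal that transfer. However, accidental mixing should give erratic amounts, rather than similar yields three times. She should withdraw the sample with clean equipment while the membrane is intact.

She could reasonably conclude that open lysenin channels are permeable to intact angiotensin II under these conditions. A channel-free bilayer sampled identically would be useful confirmation, and I would expect little or no peptide there. The result would not establish whether voltage drives the transport.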